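# Measuring human red cell survival in immunodeficient mice

In immunodeficient mice given unwashed, leukocyte-enriched human whole blood, red cell frequencies can rise for 2–4 hours, so treating a 5-minute bleed as full recovery can give survival above 100%. Platelets and leukocytes can rebound too. Sequestered cells may be returning, or the first sample may undercount cells because of temporary aggregates or poor tail perfusion.

Leukoreduced packed red cells decline without rebound. However, their 5-minute value is already low because human cells are selectively lost from circulation, some accumulating in liver and lung.

## Where this applies

These patterns apply to tail-tip samples from NSG mice. In wild-type mice, human red cells fall rapidly. Rebound shouldn't be assumed with ordinary whole blood or other immunodeficient backgrounds. In similar systems, add early bleeds and report raw frequencies by default.

In any system, normalizing to the first sample hides earlier loss, and a temporarily low baseline inflates later values.

## Procedure

1. Leukoreduced packed red cells, at 7.58 × 10^8 in 200 µl, are a workable way to study clearance without rebound. They provide no platelet or leukocyte readout.
2. Match cell doses between groups. Halving the packed cell dose can cut early frequencies more than fourfold, and normalizing does not remove later differences.
3. Fix the packed cell baseline at one time between 2 and 10 minutes. Frequencies are highest at about 1–3 minutes. An earlier baseline isn't an established remedy for whole blood rebound.
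4. If loss before the baseline matters, add a tracer. A workable recipe is 20 µl of washed UBI-GFP mouse red cells per 200 µl of packed cells. NSG-EGFP donors are unsuitable because their red cells do not fluoresce. Compare human-to-mouse ratios before and after injection. This reveals selective loss but isn't an established measure of absolute recovery.
5. Report raw frequencies, and describe normalized values as relative survival.

If your conclusion depends on an unfamiliar product's curve, bleed 3–5 mice at 2, 5, 30, 120 and 240 minutes, also inspecting events outside the single-cell gate. If values rise after 5 minutes, use a tracer and a second sampling site to distinguish returning cells from a sampling artifact.

## When the usual approach is right

Expecting a decline is right for leukoreduced packed cells, and a 10-minute baseline can detect oxidative damage in matched groups with similar starting frequencies. Comparing raw next-day frequencies between dose- and weight-matched hosts needs no baseline.

If values only fall, keep a fixed 5- or 10-minute baseline, moving it to 2 minutes when early loss matters. If they rise after the baseline, do not fit a half-life from it; try leukoreduced red cells first.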